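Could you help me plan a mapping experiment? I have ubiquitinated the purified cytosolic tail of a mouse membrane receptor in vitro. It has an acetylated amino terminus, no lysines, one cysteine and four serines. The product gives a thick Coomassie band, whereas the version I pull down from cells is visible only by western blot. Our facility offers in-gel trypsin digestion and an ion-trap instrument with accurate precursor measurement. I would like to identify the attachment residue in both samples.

Start with the thick band and the facility's ordinary instrument. At that abundance, diglycine on either cysteine or serine can remain identifiable even after boiling and overnight digestion, so keep all five candidates.

Ask the facility to drop its DTT and iodoacetamide steps, and use thiol-free loading buffer. Thiols cut thioesters, while two iodoacetamide adducts weigh the same as diglycine.

Survival has not been widely documented, so send controls too. Load an E2 and its catalytic cysteine-to-serine mutant using E1, ubiquitin and magnesium ATP (pH 7.5, 37 °C, 30 minutes), with duplicates lacking ATP.

Request variable 114.0429 Da on cysteine, serine, threonine and lysine. Insist on accurate precursors, fragments separating your candidates and clean negative controls.

Your cellular sample has little to spare, and heat or a night at pH 8 can release ester-linked ubiquitin. Elute it in SDS at room temperature. Should it yield nothing while the controls succeed, loss remains possible. Try Arg-C Ultra and Lys-C at pH 5 for 3 hours at 37 °C, comparing digests on the controls because improved diglycine recovery is unproven.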